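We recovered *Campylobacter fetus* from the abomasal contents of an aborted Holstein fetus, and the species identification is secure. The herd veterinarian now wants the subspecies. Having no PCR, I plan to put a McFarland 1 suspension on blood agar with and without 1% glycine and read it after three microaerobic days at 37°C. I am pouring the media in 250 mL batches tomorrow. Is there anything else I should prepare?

Pour more concentrations. A positive 1% plate cannot settle this, because *venerealis* strains, intermedius included, may withstand 1.1%.

Weigh 0, 2.50, 2.75, 3.00, 3.25 and 3.75 g of glycine per 250 mL final volume, counting the blood. These give 0, 1.0, 1.1, 1.2, 1.3 and 1.5%. Incubate duplicates as planned, and report presumptive *fetus* only for clear growth at 1.2% or higher. Otherwise, refer the isolate as possible *venerealis*.

This series is unvalidated, so run genetically identified *fetus*, *venerealis* and intermedius alongside. All should grow on plain agar, with *fetus* alone passing 1.1%.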